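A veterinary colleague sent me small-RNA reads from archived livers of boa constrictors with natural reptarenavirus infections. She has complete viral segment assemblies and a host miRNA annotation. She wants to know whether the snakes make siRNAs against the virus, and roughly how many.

Ordinarily I would total the 21–23-nt viral reads, but that credits Dicer with everything of the right size. In the related virus LCMV, terminal RNAs bearing an untemplated 5′ G spread from a 20-nt peak into that range. They seem largely independent of Dicer, and even purifying RISC leaves them in.

That evidence covers one virus, so I should look before filtering. I'll map to snake and virus with up to three soft-clipped bases, restore those bases when measuring length, and count each read once. Next I'll rank the commonest viral reads by abundance, noting position, strand, length and added bases. Do they begin at segment ends with an extra G, or a trailing C in reverse-strand records?

If so, they get their own column, and I'll report 21–23-nt reads per million host miRNA reads with and without them. If not, I have no grounds for the filter. Either way I won't mask the ends, which could erase real Dicer products. Unless both strands peak near 22 nt, I'll tell her we have only siRNA-sized candidates.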